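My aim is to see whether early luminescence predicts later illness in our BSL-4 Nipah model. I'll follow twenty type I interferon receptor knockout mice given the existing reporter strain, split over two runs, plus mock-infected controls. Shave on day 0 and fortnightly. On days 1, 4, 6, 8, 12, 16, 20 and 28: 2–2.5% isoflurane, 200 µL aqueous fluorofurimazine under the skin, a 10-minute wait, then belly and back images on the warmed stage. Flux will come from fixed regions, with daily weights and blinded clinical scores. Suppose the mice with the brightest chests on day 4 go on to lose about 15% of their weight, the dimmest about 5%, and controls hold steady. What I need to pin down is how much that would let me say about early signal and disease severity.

I start with what separates bright from dim mice besides infection in the chest. Anaesthesia and handling could affect sick animals more, so steady controls don't prove that this burden cancels. Still, all mice share the schedule, and only one session precedes day 4. To create a ten-point gap in weight loss, brief sessions days apart would have to harm the bright mice heavily and selectively. Slight amplification of existing illness seems much likelier.

I also wonder whether light is measured equally. Fur regrowth and skin pigmentation could distort later images, but on day 4 every mouse is only four days from shaving. A fixed substrate volume gives smaller mice a higher dose, and absorption varies, but I'd roughly expect differences of tens of percent, which matter only if the flux range is narrow. The ranking should also hold within each run.

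I'd therefore take the result as evidence that higher day 4 chest signal predicts greater subsequent weight loss in this model under this imaging schedule. I'd report the relationship across all twenty mice, with agreement from clinical scores supporting the broader claim about severity. It wouldn't establish that chest replication causes the illness, or provide a validated cutoff for individual outcomes or survival.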